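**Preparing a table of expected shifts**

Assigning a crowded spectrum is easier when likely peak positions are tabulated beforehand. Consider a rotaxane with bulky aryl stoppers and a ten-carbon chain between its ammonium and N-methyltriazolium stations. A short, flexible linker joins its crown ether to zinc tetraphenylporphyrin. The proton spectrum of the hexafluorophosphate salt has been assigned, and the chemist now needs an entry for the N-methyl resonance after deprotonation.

Add about 0.6 ppm to the starting methyl shift. Values borrowed from porphyrin-free shuttles point upfield and will misdirect the search. Although the thread is usually drawn straight, the protonated dication probably curls up so that the porphyrin shields the vacant triazolium, even across a long spacer. Once the crown occupies that station, the molecule opens somewhat, and the loss of porphyrin shielding outweighs the crown's contribution. Because this mechanism is inferred chiefly from computation, treat the number as approximate and confirm the assignment with a carbon–proton correlation spectrum.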